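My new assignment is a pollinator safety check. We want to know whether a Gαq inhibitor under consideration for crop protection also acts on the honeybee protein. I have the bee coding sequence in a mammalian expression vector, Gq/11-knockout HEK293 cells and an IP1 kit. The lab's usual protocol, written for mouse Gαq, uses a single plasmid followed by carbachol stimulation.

Before I can measure inhibition, I need a response, and the mouse protocol may not give one. Nematode Gαq can remain silent in these cells with either the chaperone RIC-8A or extra M3, yet respond with both. If the bee protein is similar, troubleshooting one addition at a time would mislead me.

I will start with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector, plus 24 µg polyethylenimine, for 2.8 million cells. This is only a starting point for an insect, and even nematode findings vary among labs. To check, I will also leave out each addition and both, pairing every mix with a Gαq-free control.

At 48 hours I will titrate carbachol to 100 µM in LiCl buffer and calculate stimulated minus unstimulated IP1. I need a dose-dependent rise above control across three transfections, or else I will inspect expression and localization. That curve will set the dose for inhibitor testing, which I will confirm by calcium.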